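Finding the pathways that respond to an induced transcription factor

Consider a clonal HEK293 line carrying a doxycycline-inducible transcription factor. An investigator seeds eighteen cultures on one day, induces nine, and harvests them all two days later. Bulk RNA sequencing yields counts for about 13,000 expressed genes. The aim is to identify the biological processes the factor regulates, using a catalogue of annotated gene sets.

The appropriate test depends on replicate variability as well as replicate number. Count variance equals μ + αμ², where α is the dispersion. When α is small, the score SNR = (μ1 − μ2)/(σ1 + σ2) favors abundant genes. At α = 0.002, doubling from 50 reads scores about 3, whereas doubling from 5,000 scores about 7. Because permuted samples lack such extremes, standard GSEA can declare unremarkable sets enriched.

Begin by estimating α from raw counts in edgeR. Then plot SNR, calculated after median-of-ratios normalization, for successive 1,000-gene bins of mean count. Disregard widening below a few tens of reads. A level spread, with dispersions mostly over 0.1, supports phenotype permutation. A steadily widening spread calls for preranked GSEA, using signed SNR for all expressed genes, gene-set permutation and the unweighted statistic.

Distrust sets sustained by a few high-count leading-edge genes. Neither permutation scheme is established as better overall, since permuting genes ignores their correlation and exaggerates significance. Principal findings should therefore also be tested with camera.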